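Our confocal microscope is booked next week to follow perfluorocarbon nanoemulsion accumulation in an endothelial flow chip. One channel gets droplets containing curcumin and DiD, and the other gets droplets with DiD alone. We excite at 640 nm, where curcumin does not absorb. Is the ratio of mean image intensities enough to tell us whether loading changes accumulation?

That ratio could make dimmer droplets look like fewer droplets. Curcumin can lower DiD fluorescence when packed alongside it, even without absorbing your laser light. First image matched loaded and drug-free emulsions at equal droplet concentration and fixed settings, and calculate R = (loaded − blank)/(drug-free − blank). Expect R below 1. If your microscope supports DiR, try it, since curcumin seems to spare it. Evidence is sparse, so confirm that its R matches 1 within batch variation. Otherwise, calibrate each formulation separately, remembering that brightness may change inside cells.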